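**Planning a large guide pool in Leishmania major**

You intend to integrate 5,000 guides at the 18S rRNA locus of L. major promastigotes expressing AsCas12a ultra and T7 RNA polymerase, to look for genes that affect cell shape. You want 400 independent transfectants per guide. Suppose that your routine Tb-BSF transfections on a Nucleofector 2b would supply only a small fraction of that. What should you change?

Coverage depends on cells pulsed multiplied by the fraction that integrate. In L. mexicana, Lonza's Basic Parasite kit protocol raises that fraction about 20-fold over Tb-BSF. The gain in L. major is unproven, but start there.

Pulse 10⁸ cells once with X-001 in a kit cuvette, using 100 µL of kit reagent plus 10 µg each of linear donor and crRNA-4 template in 20 µL of water. Plate limiting dilutions immediately, and take efficiency as −ln(fraction empty) ÷ cells per well. Expect multiple guides in about a fifth of clones. Run 2,000,000 ÷ (10⁸ × efficiency) cuvettes.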